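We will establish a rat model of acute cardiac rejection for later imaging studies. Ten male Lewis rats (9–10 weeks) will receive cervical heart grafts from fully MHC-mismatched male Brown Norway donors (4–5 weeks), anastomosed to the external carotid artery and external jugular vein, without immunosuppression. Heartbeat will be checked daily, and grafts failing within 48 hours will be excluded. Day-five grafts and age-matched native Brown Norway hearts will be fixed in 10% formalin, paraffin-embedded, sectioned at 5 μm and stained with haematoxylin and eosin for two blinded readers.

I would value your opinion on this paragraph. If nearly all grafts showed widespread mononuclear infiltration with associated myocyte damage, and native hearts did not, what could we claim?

Let's put the competing clocks side by side. An untreated Brown Norway heart in a Lewis rat usually stops beating at roughly six to eight days. T-cell priming takes a few days, with infiltration building from about day three. Could we be sampling too early, or so late that only dead tissue remains? Day five falls between those limits, so we expect most grafts to be beating and clearly inflamed. The young donors don't upset this. Their hearts carry the full mismatch, and an aorta of roughly 1.5–2 mm is a workable partner for an adult carotid of about 1 mm.

The more serious question is whether surgery could produce the same picture, since native hearts undergo neither ischaemia nor transplantation. With a typical ischaemic time of roughly an hour or less, reperfusion injury peaks in the first day or two and is initially rich in neutrophils. By day five we might see surface inflammation and patches of macrophages clearing damaged muscle. To mislead us, that injury would have to produce widespread mononuclear infiltration with associated myocyte damage in nearly every graft, which is far beyond what a well-perfused isograft normally shows. Poor perfusion would instead tend to give confluent infarcts, and the 48-hour exclusion removes most technical failures. The lack of isografts prevents us from measuring the surgical share, but is unlikely to change the diagnosis.

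We could therefore claim that this cervical Brown Norway-to-Lewis model reproducibly gives histological acute cellular rejection by day five, and the paragraph is sound for that purpose. We would report the fraction affected, rejection grades, exclusions and beating status at harvest. Isografts will become useful when we need to show that an imaging signal is specific to rejection.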